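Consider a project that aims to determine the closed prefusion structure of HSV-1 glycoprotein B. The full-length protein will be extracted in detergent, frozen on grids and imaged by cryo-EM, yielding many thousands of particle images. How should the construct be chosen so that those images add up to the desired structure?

Every image records one trimer frozen in one conformation, and classification can only sort the conformations present. Thus, usable images = total images × closed fraction.

The customary stabilizer H516P traps an open, primed state, and so does N511P. Either proline takes the closed fraction to about zero, which longer collection cannot repair. Wild type gives roughly 0.75 or more. The S392C/A527C disulfide gives essentially 1, while distorting the loop at residue 392.

Therefore, omit both prolines, and choose wild type for native detail or S392C/A527C for a uniformly closed sample.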